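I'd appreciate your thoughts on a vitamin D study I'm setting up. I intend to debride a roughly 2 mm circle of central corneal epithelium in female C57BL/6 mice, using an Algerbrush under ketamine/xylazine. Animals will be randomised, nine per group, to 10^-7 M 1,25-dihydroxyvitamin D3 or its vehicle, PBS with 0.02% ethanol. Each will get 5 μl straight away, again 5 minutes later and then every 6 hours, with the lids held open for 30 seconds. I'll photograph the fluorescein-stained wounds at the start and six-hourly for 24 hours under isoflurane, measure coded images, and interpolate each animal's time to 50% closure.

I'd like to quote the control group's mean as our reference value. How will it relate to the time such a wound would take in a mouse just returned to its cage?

The main difference to consider is that your controls repeatedly receive ethanol on an open wound. Ethanol can loosen corneal epithelium, but the concentration used for that purpose is around 20%, a thousand times yours. At 0.02%, or roughly 3 mM, each drop contains just 1 nl of ethanol, and tears and drainage clear it within minutes. With six hours between rounds, it cannot accumulate or plausibly hold back the migrating cells that close the wound in the first day.

The drops are therefore effectively saline. Together with the fluorescein and brief isoflurane, they occupy only a few minutes of each interval, and the mice spend the rest healing normally. A mouse returned straight to its cage would also have had the same debridement and ketamine/xylazine.

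Your control mean should be about the same as the time to 50% closure in that mouse, with any difference likely to be small beside the variation between animals. You can quote it as your reference, giving its confidence interval and the starting wound size.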